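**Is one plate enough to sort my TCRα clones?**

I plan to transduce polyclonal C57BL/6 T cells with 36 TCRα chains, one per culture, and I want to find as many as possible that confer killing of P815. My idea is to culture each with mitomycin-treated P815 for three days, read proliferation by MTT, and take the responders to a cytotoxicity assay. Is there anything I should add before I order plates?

**Best answer**

Add H-2d splenocytes as a second stimulator. In your system, a metabolic screen on tumor alone rejects about half of the chains that confer killing. Those chains pass on splenocytes of the tumor's haplotype. Keep the tumor wells too, because splenocytes can also miss a killer.

Treat DBA/2 splenocytes with 25 µg/mL mitomycin C for 45 minutes at 37°C, wash, and plate 300,000 with 100,000 T cells in round-bottom wells. Give P815 50 µg/mL for 60 minutes at 37°C, wash, and plate 50,000 with 100,000 T cells in flat-bottom wells. Read both after 72 hours in 200 µL.

A chain passes an assay if it significantly exceeds its own unstimulated or syngeneic background and the allogeneic responses of untransduced and vector-only cells. **One pass on either stimulator is enough.**

Then culture 600,000 T cells with 300,000 untreated fluorescent P815 in 2 mL for 24 hours and count dead targets with 75 µM propidium iodide. Keep the chains that kill above both control populations and spare syngeneic EL4.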